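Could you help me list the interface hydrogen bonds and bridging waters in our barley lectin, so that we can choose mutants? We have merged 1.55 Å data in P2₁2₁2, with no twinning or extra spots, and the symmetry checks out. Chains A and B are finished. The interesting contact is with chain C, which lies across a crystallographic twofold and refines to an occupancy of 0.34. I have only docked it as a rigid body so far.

Rebuild C before measuring contacts. Its weak density is superimposed on its symmetry mate's at any contour, so you could choose mutants from misassigned side chains and waters.

Work in a temporary tripled cell. Find the axis along which C, its mate and a vacancy can alternate without clashes under your space group's operators. Supposing it is a, copy A and B by one and two original translations, include C once, and make everything fully occupied.

Run REINDEX with (3h, k, l), then extend the free-R flags to every reflection, including unmeasured ones, keeping existing assignments. This is the essential step, because REFMAC5 then fills the missing map terms with calculated values, separating C from its mate.

Correct C and one copy of A and B in Coot, and add waters. Each round, regenerate the duplicates, refine with NCS restraints and check rotamers.

Finally, collapse to the true cell, delete the duplicates, set C and its solvent to 0.33, and refine once against the original data. Measure contacts in this model and deposit it. The approach is little tested and its maps flatter the model, so check R-free and interface difference density before ordering primers.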